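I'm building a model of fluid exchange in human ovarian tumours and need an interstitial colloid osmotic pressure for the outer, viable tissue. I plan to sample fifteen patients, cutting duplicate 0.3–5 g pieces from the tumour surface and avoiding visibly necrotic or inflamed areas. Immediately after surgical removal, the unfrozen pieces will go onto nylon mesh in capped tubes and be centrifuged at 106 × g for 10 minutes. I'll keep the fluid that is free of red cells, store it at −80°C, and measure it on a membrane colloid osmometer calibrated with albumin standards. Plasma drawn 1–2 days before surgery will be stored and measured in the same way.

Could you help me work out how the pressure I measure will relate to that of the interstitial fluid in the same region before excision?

The key detail is the low centrifugal force, because the method depends on draining the interstitium without adding fluid from cells. At 106 × g, a piece 1 cm thick experiences roughly 10 kPa, or 80 mmHg, at its base. That can move fluid through the matrix, but cells hold their water with solutes exerting over 5,000 mmHg, so such a load could extract only around 1–2% of it and is unlikely to rupture them. Cutting damages a layer a cell or two deep, roughly 1–2% of a centimetre-sized piece, while the interstitium commonly occupies a few tenths of tumour volume. Ruptured cells also release protein, so their contents would not act as pure diluent.

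Substantial dilution would need widespread membrane damage, as from freezing, necrosis or prolonged ischaemia, and you are using fresh, viable tissue. Capping limits evaporation, rejecting bloody fluid limits vascular contamination, and freezing the separated fluid should have little effect on its colloid osmotic pressure.

Your measurement should therefore closely approximate the interstitial colloid osmotic pressure in that region before excision. As a rough estimate, I would expect agreement within about 10%, or a couple of mmHg. Average each patient's duplicates and use the value for the outer, viable tissue without a dilution correction. Subtracting it from that patient's plasma value gives the colloid osmotic difference for your model, which will probably be modest because tumour vessels are leaky to protein.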